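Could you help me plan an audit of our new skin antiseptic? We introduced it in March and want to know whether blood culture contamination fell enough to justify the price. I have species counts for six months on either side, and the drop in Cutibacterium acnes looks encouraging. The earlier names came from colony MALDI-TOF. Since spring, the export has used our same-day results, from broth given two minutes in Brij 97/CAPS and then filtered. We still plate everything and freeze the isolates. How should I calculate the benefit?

First put both periods on the same identification method, because your preparation could produce that drop by itself. *C. acnes* reportedly lyses in this buffer despite its thick wall and is lost on filtering. *Neisseria meningitidis* is often missed too. Support for this is modest and other laboratories' experience is mixed, so verify it on your bench.

1. Rebuild the counts from subculture results, including every bottle without a direct identification. This matters most. Confirm that untreated broth was plated anaerobically for equally long in both periods, and identify frozen isolates where necessary. Plates also reveal mixtures, which usually yield only one direct name.

2. For each species, divide correct direct identifications by the directly tested bottles that grew it. Good overall agreement can hide a zero.

3. Seed blood-containing bottles with each important contaminant, whatever its wall type, and use *Escherichia coli* as a positive control. Make sure their colonies identify, which excludes a database problem.

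4. Combine 1 mL of positive broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. Pipette twenty times and stand it for two minutes at room temperature. Filter, wash three times and spot in duplicate. Apply 0.5 µL of formic acid, dry, and add 1 µL of matrix.

5. For persistent failures, treat matched blood-free portions with buffer or saline, filter, and compare spectra. Relative recovery is the microscopic count retained after buffer divided by that after saline. If buffer alone causes failure, stay with colonies or validate milder lysis. Neither longer exposure nor stronger extraction will help.

6. For occasional failures, look for scant material on the spot. Haemoglobin peaks around 15, 7.5 and 3.7 kDa call for better washing.

7. Finally, divide contaminated sets by all sets collected in each period, using subculture names and one definition of contamination. Base your costing on that difference and its confidence interval, allowing for other changes in collection practice.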